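A microbial ecologist naturally assumes that a filter which cleans up a control mixture will suit soil too. But every species in the control is abundant. Raise the abundance cutoff until its sequencing artefacts vanish, and you also erase soil's rare inhabitants.

Antibiotic hunters similarly score the bare gap beside a microbe on agar. Sometimes, for unknown reasons, test bacteria grow nearby and fail farther out, so an active producer scores zero. Both rules describe familiar successes and exclude unfamiliar ones.

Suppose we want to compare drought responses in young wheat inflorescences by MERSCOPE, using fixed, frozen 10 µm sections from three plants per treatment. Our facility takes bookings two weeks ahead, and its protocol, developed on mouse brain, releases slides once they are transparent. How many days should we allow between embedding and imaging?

Here the familiar success is brain, and transparency is our cutoff. Usable wheat, like the rare species, fails the test, probably because protease and detergent leave cell walls behind. We would keep postponing runs and lose sound replicates.

Wheat needn't look clear to give good data, so allow two to five days: one with proteinase K at 47 °C, and the rest without enzyme at 37 °C. Earlier, before hybridization, reserve 3–8 hours for photobleaching, with matched autofluorescence images before and after. On the booked day, check again, leaving 3 hours for further bleaching. Then stain, and load if background has fallen and DAPI shows distinct nuclei.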